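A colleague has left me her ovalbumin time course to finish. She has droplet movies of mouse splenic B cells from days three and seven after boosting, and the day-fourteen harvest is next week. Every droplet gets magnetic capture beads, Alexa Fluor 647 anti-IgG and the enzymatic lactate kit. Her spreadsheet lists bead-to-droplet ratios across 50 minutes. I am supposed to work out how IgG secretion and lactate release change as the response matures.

I cannot trust those ratios until I know the dye survived. B cells with this kit can destroy A647 throughout a droplet, dimming numerator and denominator together. The affected share varies with timing, so it could masquerade as my time course.

I will extract whole-droplet intensities and calculate 100 × (first reading − lowest later reading) / first reading. Next week I will run the same suspension with and without kit. My flagging limit will be the median loss plus three standard deviations in occupied, kit-free droplets. The earlier days need matched repeats, especially whichever is most activated.

I also want empty neighbors for bleaching, cell-free complete mix with lactate, and a look at flagged images for tracking or stitching mistakes. One aliquot gets about 10 mM N-acetylcysteine for 30 minutes and again in the droplets. That should restore baseline flagging, though I will not use its rates.

Flagged cells get "IgG unmeasurable," and each day gets a flagged percentage. The remainder will lean toward low lactate, so I will compare their secretor frequency and rates with kit-free values. If many fade, my IgG time course comes from the kit-free runs.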